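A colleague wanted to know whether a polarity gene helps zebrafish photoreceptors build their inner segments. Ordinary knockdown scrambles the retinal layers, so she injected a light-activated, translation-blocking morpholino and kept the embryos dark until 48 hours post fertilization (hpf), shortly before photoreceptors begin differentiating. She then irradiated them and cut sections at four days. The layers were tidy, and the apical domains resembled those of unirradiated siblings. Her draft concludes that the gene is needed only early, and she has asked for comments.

A morpholino phenotype appears only after the protein already in the cell has run down. Light releases the morpholino, which must then bind its message, and neither step removes existing protein. The whole delay can approach a day. Photoreceptors start differentiating near 52 hpf, so her cells had only four hours and probably began with plenty of protein. Even ten hours can be expected to give little or no phenotype, so her conclusion does not follow.

She should repeat the experiment with irradiation at about 30 hpf, which is onset minus 22 hours. That falls within the period she hoped to protect, but layering is largely spared, probably because residual protein covers it. The exact lag is uncertain, so she should pilot 24, 30, 36 and 42 hpf and keep the latest time that gives a robust defect with intact layers.

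Unirradiated siblings should again be kept until fixation, and she should count photoreceptors before interpreting their shape. Any negative result needs staining to show that the protein was depleted at 52 hpf.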